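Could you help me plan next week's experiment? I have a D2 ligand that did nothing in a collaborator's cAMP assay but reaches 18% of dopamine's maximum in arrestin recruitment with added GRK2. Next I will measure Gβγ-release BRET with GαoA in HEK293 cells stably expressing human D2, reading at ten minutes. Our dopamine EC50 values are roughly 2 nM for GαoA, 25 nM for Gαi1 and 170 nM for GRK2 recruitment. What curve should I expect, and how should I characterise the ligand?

Expect a full-height curve, reaching 95-100% of dopamine's maximum. Nudging your 18% upward to an intermediate plateau could leave you short by 30 points or more. With enough spare receptors, even a ligand that looks silent in cAMP can saturate the GαoA sensor.

1. Start from your reference potencies. Dopamine is 85 times more potent at GαoA than at GRK2 recruitment, which indicates strong amplification.

2. Run concentrations up to about 10 µM and leave the fitted maximum free. Expect your ligand's EC50 to shift less between assays than dopamine's does.

3. Put aripiprazole on the same plate. If this weak partial agonist matches dopamine, the plateaus cannot rank efficacy. This check matters because labs have had mixed results, and lower expression, earlier reads or native tissue may give partial responses.

4. Judge efficacy from Gαi1 activation or arrestin recruitment. Read everything at ten minutes, since binding kinetics can imitate bias. Keep GRK2 levels consistent, because extra GRK2 can raise arrestin recruitment severalfold.

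5. Fit each pathway globally to the operational model:

   Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]

   A is concentration, τ is efficacy and KA is the functional dissociation constant. Share the system maximum Em and slope n across agonists.

6. Within each pathway, subtract dopamine's log(τ/KA) from your ligand's. Claim bias only if these normalised values differ significantly between pathways. If a response is undetectable, report that comparison as unquantified.

7. Repeat the comparison using Gαi1, since apparent bias against one G protein may disappear against another.

Hold off on calling the ligand arrestin-biased. A blank cAMP result, a small arrestin response and a full GαoA curve could all come from one weak, unbiased agonist.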